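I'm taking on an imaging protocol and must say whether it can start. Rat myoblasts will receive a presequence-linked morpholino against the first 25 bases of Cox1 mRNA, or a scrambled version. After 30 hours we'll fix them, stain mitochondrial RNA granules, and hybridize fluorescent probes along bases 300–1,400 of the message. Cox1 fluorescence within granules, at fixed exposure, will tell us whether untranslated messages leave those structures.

The obvious objection is that the morpholino could mask the probes' binding sites, but they lie hundreds of bases apart.

What bothers me is that we infer movement from the amount left in one place. That works only if the total stays constant, and a cell needn't maintain its stock of a message it can no longer read. A reagent's inability to cut RNA is no guarantee about what the cell does afterward.

If Cox1 mRNA became scarcer everywhere, the granules would dim with no change in its distribution. We'd describe a departure that never took place.

I have grounds to suspect this. In cultured human cells, a morpholino blocking COX1 translation can bring the transcript down fast and far, whereas one bound at an internal site does not. The link to translation is unproven, and other labs' results with translation inhibitors are mixed. I can't assume that rat cells behave either way.

The protocol needs a pilot first. I'll take sister wells at 3, 8 and 30 hours, verify silencing by labeling new mitochondrial proteins under emetine, and measure Cox1 by qPCR against a nuclear reference and several other mitochondrial messages. I'll add a morpholino binding around base 200, checking that it spares translation, since the scrambled one can't distinguish binding from blocking. Then I'll image at the earliest time with a clear block, and express granule fluorescence as a fraction of each cell's total Cox1 signal.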